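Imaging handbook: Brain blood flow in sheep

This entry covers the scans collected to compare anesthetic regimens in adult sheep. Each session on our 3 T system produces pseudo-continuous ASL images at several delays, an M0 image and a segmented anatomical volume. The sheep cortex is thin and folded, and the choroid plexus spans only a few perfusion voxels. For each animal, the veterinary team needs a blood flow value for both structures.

The standard correction regresses the signal on gray matter (GM) and white matter (WM), wrongly assuming that cerebrospinal fluid (CSF) carries no label. Labeled water persists in CSF and gets attributed to adjacent GM. Allow for an excess near 10% in cortex and 30% in plexus, even with everyday delays. These are rough human figures, and improved accuracy has only been simulated, so always complete step 6.

1. Resample GM, WM and CSF fractions to the ASL grid so that they describe the measured voxels. Check that the plexus is classed as GM, or its signal will enter the wrong column.

2. Fit the Buxton model plus 2·α·M0b·aBV·exp(−ATT/T1b) voxelwise, then subtract this added term, because blood in arteries has not yet perfused tissue. The term lasts for one label duration from arrival time ATT. Its other quantities are labeling efficiency (α), arterial blood volume (aBV), and blood's equilibrium magnetization (M0b) and T1 (T1b).

3. For every delay, solve ΔM = pGM·mGM + pWM·mWM + pCSF·mCSF by least squares across 5×5 in-plane voxels, with p denoting fractions and m pure signals. This step matters most, since the third column keeps fluid signal out of mGM. Retain it at short delays too, although it may only add noise there.

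4. Fit the kinetic model to mGM to obtain flow. For the plexus, use a region that takes in the surrounding CSF, so that border voxels contribute.

5. Set mCSF aside. It is unstable where fluid is scarce, and leftover arterial signal makes it unusable as a measure of blood–CSF exchange.

6. Repeat without CSF to gauge the effect in sheep. Exclude voxels exceeding 30% WM, and graph the relative change against delay and GM fraction in 10% bins. The three-column values should be lower chiefly around ventricles and sulci, with little change above 90% GM.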